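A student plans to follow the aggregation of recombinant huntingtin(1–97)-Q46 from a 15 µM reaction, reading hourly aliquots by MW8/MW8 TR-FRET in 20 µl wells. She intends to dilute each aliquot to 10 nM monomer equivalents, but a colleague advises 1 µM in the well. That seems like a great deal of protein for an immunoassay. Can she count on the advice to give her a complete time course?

**1. Will the higher concentration work?**

Yes. At 1 µM monomer equivalents, this assay tracks aggregation of this protein through to its plateau. It detects nothing below roughly 40 nM, so her 10 nM wells would read as blank even after all the protein had aggregated.

**2. Should she dilute further anyway, in case excess antigen suppresses the signal?**

No. The concentration at which this hook effect begins is unknown, but diluting to 10 nM is certain to lose the signal. She can locate any hook with a twofold series of finished aggregates from about 2 µM downward, and work below the peak if dilution raises the reading. If protein runs short, she should use washed MW8/MW8 electrochemiluminescence (MSD), which is over a thousandfold more sensitive.

**3. What goes into each well?**

She should dilute each aliquot 7.5-fold to 2 µM and combine 10 µl with 10 µl of mix containing 3.3 ng MW8-terbium and 33 ng MW8-d2. She then reads these 1 µM wells beside buffer blanks after one hour at room temperature.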